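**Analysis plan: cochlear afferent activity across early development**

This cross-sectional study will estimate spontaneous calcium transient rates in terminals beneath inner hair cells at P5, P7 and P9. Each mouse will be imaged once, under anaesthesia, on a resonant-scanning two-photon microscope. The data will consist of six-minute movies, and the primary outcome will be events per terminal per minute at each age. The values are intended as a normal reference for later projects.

Reference rates will come exclusively from Snap25-GCaMP6s transgenic pups, with each terminal's count divided by minutes recorded. Neonatal AAV9-syn-jGCaMP8f will be excluded because, despite the newer sensor, it can lower detected rates roughly tenfold. Insufficient expression probably conceals small transients, so expression building up after injection could also masquerade as development. As that explanation remains unconfirmed, we will plot rate against baseline brightness and noise within each age. Lower rates in dimmer terminals will be flagged as possible detection failure, which can affect transgenic animals too.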